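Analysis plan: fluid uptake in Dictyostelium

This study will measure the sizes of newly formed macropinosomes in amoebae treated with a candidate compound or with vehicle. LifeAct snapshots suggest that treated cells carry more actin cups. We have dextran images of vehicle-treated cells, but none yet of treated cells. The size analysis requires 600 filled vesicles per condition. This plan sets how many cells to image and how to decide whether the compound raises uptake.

The endpoint will be dextran-filled vesicles retained after washing, and only effect sizes from that stage will inform sampling. At steady state, cup number equals initiation rate times lifetime, whereas vesicle production equals initiation rate times the fraction that close. Stalled or abortive cups can therefore raise LifeAct counts without adding vesicles. In intact Hydra, 50 µM GdCl3 markedly increases cups with no detectable gain in filled macropinosomes after a 20-minute pulse. Our compound may raise both, but that needs testing.

1. We will take the baseline from vehicle-treated cells of the same strain, in the same medium, with the pulse length and imaging depth of the main experiment. Baselines from other preparations will not be substituted.

2. Cells needed will equal 600 divided by control vesicles per cell, and both conditions will receive that allocation. This is the decision that matters most, because assuming a k-fold gain that does not exist would leave about 600/k vesicles.

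3. A cargo pilot will use at least three independent cultures. We will pulse treated and control cells in parallel, wash them and image them promptly after the same delay. Cells will be analyzed as nested within cultures. The treated allocation will shrink only if this pilot shows a gain in filled vesicles. A small pilot that finds no gain will not exclude a modest effect.

4. We will count vesicles in the first treated batch and revise the allocation if the yield falls short.

5. If cups and cargo disagree, we will film actin and dextran together, with several frames per cup lifetime, and score the fraction of cups that leave a filled vesicle. If we use pHrodo, we will repeat the pulse with a pH-insensitive dextran, because poorly acidified vesicles could be too dim to count.

Cup abundance and vesicle yield will be reported separately, and any claim about uptake will rest on the cargo.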